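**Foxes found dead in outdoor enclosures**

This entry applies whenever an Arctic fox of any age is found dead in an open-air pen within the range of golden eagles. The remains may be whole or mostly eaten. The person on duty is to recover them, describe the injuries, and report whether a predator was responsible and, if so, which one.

The usual first move is to look for skull punctures. Some captive Arctic foxes killed by golden eagles have none, and are punctured across the neck and shoulders instead. Use this fuller routine, although its error rate has not been measured.

1. Photograph tracks and collect the body immediately, since about four hours is enough for most of it to be eaten.
2. Inspect the skull, then skin the back of the neck and shoulders. Record punctures and nearby trauma, because these probable talon wounds can survive heavy feeding.
3. Record whether the jaws are closed, then open them. Some eagle kills have feathers inside, even when the remains are scanty.
4. Bag feathers separately for identification. They are only a pointer, as crows, ravens or a feeding eagle could have left them.
5. Never exclude an eagle for lack of feathers or wounds. A fresh carcass picked clean can lack talon marks.
6. Assign the cause from wounds, tracks and camera images. Where these are insufficient, write "undetermined".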